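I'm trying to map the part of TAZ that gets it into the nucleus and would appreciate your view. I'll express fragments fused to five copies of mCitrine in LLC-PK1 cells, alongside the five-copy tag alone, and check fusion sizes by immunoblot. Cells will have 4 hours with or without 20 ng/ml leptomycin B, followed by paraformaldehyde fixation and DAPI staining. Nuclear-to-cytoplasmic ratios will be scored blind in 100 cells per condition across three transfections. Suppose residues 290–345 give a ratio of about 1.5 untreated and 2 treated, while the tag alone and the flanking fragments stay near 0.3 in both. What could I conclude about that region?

Let's start with what the tag does alone. At about 135 kDa it stays near 0.3, even with leptomycin B, so we have a cargo that enters poorly and is not simply being cleared by CRM1. Adding 56 residues raises that ratio fivefold, while the flanking fragments do nothing.

Could we be seeing a clipped fusion? Small fluorescent pieces would diffuse towards a ratio of 1, so they would not explain 1.5 to 2, and our immunoblot would reveal them.

Could the fragment just hold on to something nuclear after slow leakage or mitosis? We cannot strictly exclude that from fixed cells, but it would have to trap a large share of an overexpressed, poorly permeant protein. The further rise within four hours, when few cells will have divided, fits continuing entry better. Retention alone is therefore the less likely reading.

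So we can conclude that residues 290–345 are sufficient to bring a large, otherwise excluded cargo into the nucleus, and behave as a transferable nuclear localisation signal. The modest rise with leptomycin suggests that CRM1-dependent export opposes accumulation somewhat, directly or indirectly, without proving that the fragment contains an export signal. We have not yet identified the carrier or shown that full-length TAZ needs this region. For that last point, we would delete or mutate it in the full-length five-copy fusion and look for reduced entry under leptomycin.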